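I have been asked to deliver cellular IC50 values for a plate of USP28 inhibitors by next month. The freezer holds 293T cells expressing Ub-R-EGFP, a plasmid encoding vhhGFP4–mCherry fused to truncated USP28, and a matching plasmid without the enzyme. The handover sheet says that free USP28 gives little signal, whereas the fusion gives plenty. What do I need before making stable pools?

First I need to know whether that brightness requires catalysis. A tightly bound fusion can protect the reporter even when its enzyme is dead, which would flatten my inhibitor curves. The enzyme-free plasmid cannot settle this, because a dead fusion can stabilize more than the nanobody does alone.

I will therefore make vhhGFP4 R35Q, locating the arginine immediately before the conserved framework 2 tryptophan. Both the original and the weakened binder get three constructs: active USP28, dead USP28 and no enzyme. Comparing them at equal mCherry, I want a bright active fusion and a dim dead one.

If dead USP28 stays bright, I will try E103Q instead. I won't combine the mutations, since that loses the benefit of recruitment. An active fusion resembling free USP28 would tell me I had gone too far.

After a validated inhibitor lowers EGFP, I can make pools, dose for 16–24 hours, and fit EGFP relative to untreated cells. A tethered USP7 counterscreen will help flag nonspecific effects.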